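Someone displaying a receptor on yeast would naturally assume that the complete extracellular region has the best chance of working, and that a poor signal means an unstable fold. Yet a short water-repelling segment next to the membrane can itself depress display, probably by causing aggregation, and cutting it off helps. In general, a failure may reflect something a construct retains as much as something it lacks.

The following case applies this to gene regulation.

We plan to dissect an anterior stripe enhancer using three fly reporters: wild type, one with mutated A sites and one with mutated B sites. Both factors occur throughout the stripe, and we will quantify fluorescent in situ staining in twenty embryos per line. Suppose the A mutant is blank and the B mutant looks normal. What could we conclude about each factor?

The blank construct keeps an element that has never been removed from that background, so its silence has two possible sources. The B sites correspond to the retained segment, and crediting A with activation corresponds to blaming the fold. We risk inventing an activator and dismissing a repressor.

Unlike the receptor segment, however, these sites may do harm only after A sites are lost, so removing them from the wild type is not enough. A repressor that is already blocked looks inert. Both roles remain unresolved until we mutate the B sites in the blank construct and stain all four lines together. A restored stripe would show that the A sites oppose repression through the B sites. Continued silence would leave activation plausible, although A could still be countering an untested repressor.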